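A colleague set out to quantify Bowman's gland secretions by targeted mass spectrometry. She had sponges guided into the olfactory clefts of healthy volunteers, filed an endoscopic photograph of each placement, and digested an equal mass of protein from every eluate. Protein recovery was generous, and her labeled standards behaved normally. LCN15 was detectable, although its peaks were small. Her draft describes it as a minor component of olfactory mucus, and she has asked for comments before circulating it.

The draft assumes that the eluates are olfactory mucus, which neither the photographs nor the recovery can establish. The olfactory lining is discontinuous and deeply recessed, and a sponge probably draws mainly on the respiratory lining around it. Leaked plasma or protein retained in the sponge might also matter. Digesting equal masses cannot help, because unwanted protein takes up part of each digest.

She should repeat the collection with a small head-down lavage, which tends to be about ten times richer in LCN15 relative to protein. The volunteer kneels face down, forehead touching the floor, while 1 mL of saline at 37°C sits in one nostril for one minute. The fluid is caught as they stand, frozen at once in liquid nitrogen and stored at −80°C. It will be dilute, so each digest will need more volume.

This advice rests on little evidence, and the explanation is untested. She can check it by sponging the opposite cleft and taking a respiratory reference with a nostril sponge left for ten minutes. Dividing each method's LCN15-to-protein ratio by the reference ratio gives its enrichment. The claim about abundance should wait for that check.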